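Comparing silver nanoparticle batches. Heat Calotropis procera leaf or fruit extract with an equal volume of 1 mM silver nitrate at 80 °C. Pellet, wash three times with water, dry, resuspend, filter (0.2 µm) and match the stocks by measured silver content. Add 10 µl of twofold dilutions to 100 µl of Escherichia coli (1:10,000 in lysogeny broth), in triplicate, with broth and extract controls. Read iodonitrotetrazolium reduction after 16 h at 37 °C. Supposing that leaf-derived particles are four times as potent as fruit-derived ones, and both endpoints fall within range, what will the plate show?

Viable bacteria reduce iodonitrotetrazolium to red formazan, so the lowest concentration without red colour marks the minimum inhibitory concentration (MIC). Could soluble leftovers from the synthesis be doing the inhibiting? If each wash leaves roughly 5% of the liquid behind, three washes cut them about 8,000-fold, and addition to the culture dilutes them another elevenfold, far too much for them to shift an endpoint. The stocks are matched for silver, and a fourfold potency difference equals two twofold steps. Both series will therefore lack red colour at high concentrations and turn red at low ones, but the leaf series will stay inhibited for two more dilutions, giving one quarter of the fruit MIC.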